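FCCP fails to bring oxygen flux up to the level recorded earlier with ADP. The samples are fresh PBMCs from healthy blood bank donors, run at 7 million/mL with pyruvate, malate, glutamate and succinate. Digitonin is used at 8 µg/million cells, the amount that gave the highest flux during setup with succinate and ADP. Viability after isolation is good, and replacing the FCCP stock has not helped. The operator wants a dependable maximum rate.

**Likely cause:** There is too much digitonin. The setup titration is biphasic in PBMCs, and choosing its highest flux leaves uncoupled capacity (E) inhibited. A value below ADP-stimulated capacity (P) is an artifact, since electron transfer has already sustained the faster rate.

**Rule out:** Use finer FCCP steps to exclude overshoot. Leave out any oligomycin, or cap it at 50 nM.

**Remedy:** Split a healthy sample among complete runs at 2, 3, 4, 5 and 6 µg/million cells, allowing about 15 minutes before ADP. Remove the rate remaining after rotenone and antimycin A from each reading, then compare.

- When E is above P, ADP is probably not reaching all cells, so go higher.
- When E is under P, go lower.
- When both have dropped relative to smaller doses, go lower even if they agree.
- When both are high and nearly equal, keep that dose.

**Follow-up:** The dose range comes from limited evidence and the inhibitory mechanism is unknown. Confirm your choice whenever the lot or processing delay changes, and flag runs where either rate is below 80% of the other.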